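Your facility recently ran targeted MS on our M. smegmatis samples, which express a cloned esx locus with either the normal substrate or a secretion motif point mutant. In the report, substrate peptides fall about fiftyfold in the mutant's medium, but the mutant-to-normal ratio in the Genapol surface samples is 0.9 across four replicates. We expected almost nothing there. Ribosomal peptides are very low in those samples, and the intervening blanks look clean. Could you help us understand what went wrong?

Most likely nothing went wrong with the run. A motif mutation can block release into the medium without reducing the Genapol-extractable pool, so it isn't automatically a negative control for surface extraction. The low ribosomal peptides argue against lysis, and the clean blanks against carryover.

Before preparing more samples, check whether the monitored peptides also occur in a native smegmatis homologue, and whether their peaks are comfortably above the quantification limit. Either shared peptides or background could pull the ratio towards one. Recalculating with unique, well-measured peptides and including an empty-vector extract would address both.

If your substrate has its own upstream esx pair, delete both genes from the construct, preserving the promoter and the normal substrate gene with its ribosome-binding site. This can remove both signals, but may not for every substrate, so check that yours remains in the cells, disappears from medium and extract, and that native surface proteins still extract. If signal persists or there's no such pair, expressing the construct without a core ESX component would test whether the Genapol pool needs the machinery at all.

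Detergent extraction alone doesn't establish surface exposure. The mutant may reach the surface, or sit within the envelope where detergent can reach it. To distinguish these, treat intact cells with proteinase K (try 100 µg/mL for 20 to 30 minutes), then inhibit, wash and extract. Include untreated and lysed controls. Protection only in intact cells supports a buried pool, while digestion supports exposure. Antibody staining of unpermeabilized cells is a good fallback.

For now, use the medium as your secretion readout, and don't subtract the mutant's Genapol signal as background.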